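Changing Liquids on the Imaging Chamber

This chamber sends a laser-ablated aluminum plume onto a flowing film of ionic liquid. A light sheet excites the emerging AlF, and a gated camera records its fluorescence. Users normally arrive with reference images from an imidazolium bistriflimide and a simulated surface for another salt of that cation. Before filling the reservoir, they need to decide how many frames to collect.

1. Measure each new anion's signal relative to bistriflimide, r, at matched fluence, because simulated fluorine exposure can miss the yield more than tenfold.

2. Size that pilot assuming 0.07–0.10 for triflate, which is dim despite its exposed CF₃ groups, and 0.9–1.3 for tetrafluoroborate, which is bright despite low exposure. These values need confirming on this chamber.

3. For untested anions, allow for less than a tenth of the simulated prediction, since similar groups can react differently.

4. To preserve signal-to-noise, multiply the frame count by 1/r when signal shot noise dominates, or 1/r² when background dominates.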